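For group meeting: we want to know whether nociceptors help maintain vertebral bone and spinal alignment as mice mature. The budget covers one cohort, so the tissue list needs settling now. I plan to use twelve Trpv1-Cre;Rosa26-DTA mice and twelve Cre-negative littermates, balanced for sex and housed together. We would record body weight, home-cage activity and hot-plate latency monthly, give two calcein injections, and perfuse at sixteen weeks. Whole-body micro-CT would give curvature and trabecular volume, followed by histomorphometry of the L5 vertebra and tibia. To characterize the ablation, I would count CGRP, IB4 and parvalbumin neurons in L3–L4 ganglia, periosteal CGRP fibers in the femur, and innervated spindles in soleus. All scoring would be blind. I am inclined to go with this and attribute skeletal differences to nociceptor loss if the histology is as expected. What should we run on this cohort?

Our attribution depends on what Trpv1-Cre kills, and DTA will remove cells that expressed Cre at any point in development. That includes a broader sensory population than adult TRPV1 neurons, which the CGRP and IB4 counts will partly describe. The same developmental reach could extend to proprioceptors, whose loss might itself alter curvature and vertebral loading. We are measuring the spine while checking for sparing mainly in the leg, so we should ask whether one can stand in for the other. It can only if Cre treats both groups alike, which nothing in our plan establishes.

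The answer could not be inferred from adult TRPV1 expression and rests on a small amount of experimental evidence. Trpv1-Cre marks some proprioceptors serving back muscles. They are a small minority in lumbar ganglia, so our counts and soleus could look normal despite their loss. Whether that loss would deform the spine is still open.

With only one cohort, we should keep the planned measurements and also collect mid-thoracic ganglia for parvalbumin counts and erector spinae for VGLUT1 and neurofilament staining. We will compare neuron and innervated spindle numbers blind against littermates. We should credit nociceptors, cautiously, only if this supply to the back is preserved.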